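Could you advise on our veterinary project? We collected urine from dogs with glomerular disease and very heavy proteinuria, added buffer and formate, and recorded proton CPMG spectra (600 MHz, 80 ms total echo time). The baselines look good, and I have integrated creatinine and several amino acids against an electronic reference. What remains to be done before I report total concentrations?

Measure your linewidths. Urinary albumin can bind metabolites and make CPMG read low, but rapid exchange widens the affected peaks accordingly.

Run protein-free standards under matching conditions. For every dog, find how many Hz wider each metabolite line is at half height than its standard, then deduct formate's widening to remove shimming effects. Multiply the concentration by about 1 + 0.567 × that remainder, so 0.4 Hz adds 23%.

This requires resolved peaks and fast exchange. The coefficient comes from one instrument, so check a few methanol-extracted aliquots.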